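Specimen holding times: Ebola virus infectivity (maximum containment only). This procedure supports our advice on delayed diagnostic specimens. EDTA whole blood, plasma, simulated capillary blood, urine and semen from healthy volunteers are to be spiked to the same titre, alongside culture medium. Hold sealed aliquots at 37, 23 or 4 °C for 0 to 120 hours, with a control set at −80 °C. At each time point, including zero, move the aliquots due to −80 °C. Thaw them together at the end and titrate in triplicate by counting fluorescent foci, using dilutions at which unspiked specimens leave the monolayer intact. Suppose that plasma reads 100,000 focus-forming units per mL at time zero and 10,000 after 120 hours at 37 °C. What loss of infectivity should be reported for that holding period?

Report a 1 log10 reduction, meaning a tenfold fall or 90% loss of infectivity, in plasma held for 120 hours at 37 °C.

The surviving fraction is 10,000 divided by 100,000, or 10%. Freezing and thawing can cost some infectivity, but the time-zero and 120-hour aliquots are both plasma and are each frozen and thawed once, so that proportional loss should cancel in the ratio. The earlier aliquot spends five more days at −80 °C, where decay over such a period is negligible. Titrating the aliquots together removes variation between assay runs, and counting at dilutions that leave the monolayer intact prevents specimen toxicity from being mistaken for loss of virus.

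Give both titres and the spread of the triplicates with the result, and state that it applies to spiked plasma in sealed tubes at this temperature. The specimen still contains 10,000 focus-forming units per mL, so plasma delayed for five days must be handled as infectious, with the same precautions as a fresh specimen.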